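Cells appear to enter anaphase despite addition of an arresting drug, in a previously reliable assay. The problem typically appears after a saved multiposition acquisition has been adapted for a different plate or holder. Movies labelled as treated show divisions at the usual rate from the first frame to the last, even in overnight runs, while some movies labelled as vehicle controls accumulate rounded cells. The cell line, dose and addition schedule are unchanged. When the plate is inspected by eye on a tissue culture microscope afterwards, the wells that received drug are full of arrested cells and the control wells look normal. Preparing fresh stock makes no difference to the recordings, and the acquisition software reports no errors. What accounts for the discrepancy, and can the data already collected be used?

The movies are almost certainly labelled with the wrong wells. The drug works, as the plate shows, and arrest in the "controls" means that treated wells were imaged under control names. Adapting the saved positions probably left old labels, an offset, or a reversed orientation or scan order. The software reports no error because it reached the coordinates requested.

The data are usable if each movie's true well can be established independently of its phenotype.

1. Keep the raw files untouched, and export the stage coordinates and position list.
2. Mount the same plate type in the same holder, revisit the positions, and see which well is over the objective. This exposes an offset or reversed order, provided the stage origin is unchanged.
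3. Check whether the plate could have been loaded rotated by 180 degrees, which coordinates alone cannot reveal. Match final frames to the original plate if it survives.
4. Relabel using the recovered map and dosing record, document the correction, and check every run that used an adapted template.

Exclude and repeat any movies that remain ambiguous, because assigning treatment by whether cells arrested is circular.

For future runs, recalibrate and rebuild the position list whenever the plate or holder changes. Mark A1 and leave one asymmetrically placed well empty, then confirm that it appears under the right name before starting.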